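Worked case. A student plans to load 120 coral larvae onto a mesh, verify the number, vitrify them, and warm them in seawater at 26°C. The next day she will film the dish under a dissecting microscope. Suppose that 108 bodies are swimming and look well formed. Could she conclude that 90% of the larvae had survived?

Solution. The calculation pairs each final object with a different initial one, although none was followed individually. If objects can divide and their parts remain active, many different histories give the same total.

Coral larvae can apparently break during this treatment into pieces that resemble small, healthy larvae. Her 108 swimmers could be 108 intact animals, or 36 animals in three pieces each. The figure of 90% may therefore be much too high.

To judge this, she should count only normally shaped bodies that swim directionally, then measure about 100 of them and 100 untreated larvae of the same batch and age. She must compare estimated volumes, because a piece one third the volume is still about 70% as long. Matching distributions would support reading the count as survival. A strong downward shift would suggest fragmentation, and she should then report a swimmer yield of 90% with the median volume ratio.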